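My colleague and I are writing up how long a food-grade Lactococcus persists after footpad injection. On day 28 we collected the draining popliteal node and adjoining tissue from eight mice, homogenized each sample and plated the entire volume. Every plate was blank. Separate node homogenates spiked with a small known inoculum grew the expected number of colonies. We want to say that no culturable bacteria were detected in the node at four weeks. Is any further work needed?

Your cultures support that statement. Extra work becomes necessary when colonies from a node are taken as proof of entry, because organisms stranded on the capsule or in adjoining lymphatics grow just as well as those inside. Separating them takes stained whole sections and a tally for each compartment. Your plates were blank, so there are no colonies whose origin needs settling. The negative result covers the interior and the periphery together.

Write it up in the ordinary way. Report that zero of eight mice were positive, and give the medium and incubation conditions. Since you plated everything, the nominal detection limit is one CFU per sample. Include the spike recovery, calculated as colonies recovered divided by CFU added, to show that the homogenate did not suppress growth.

Keep the word "culturable," since plating says nothing about dead cells or leftover antigen. Restrict the claim to this site on day 28, too. These data cannot tell you whether bacteria entered the node earlier or when they disappeared.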